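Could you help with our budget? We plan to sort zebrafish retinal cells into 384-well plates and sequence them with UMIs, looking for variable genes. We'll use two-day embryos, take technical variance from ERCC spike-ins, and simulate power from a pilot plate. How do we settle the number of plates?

Your forecast rests on a substitute material, and such forecasts lean toward the substitute's properties. Cast hydrogels, for instance, can overpredict the stiffness of bath-printed ones, probably because prints contain pores.

In droplets, spike-ins can be much noisier than endogenous genes, which are nearly Poisson after allowing for depth. The cause is unknown and labs report mixed results. For plates it's only a suspicion, but it could inflate your order.

Fill some pilot wells from one retinal RNA solution. Leave spike-ins out of each well's total, N, calculate each gene's pooled fraction, M, and compare its scatter with simulated Poisson(N × M) counts. If they agree, budget from that baseline without spike-ins. Otherwise, use the endogenous noise measured in those wells.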